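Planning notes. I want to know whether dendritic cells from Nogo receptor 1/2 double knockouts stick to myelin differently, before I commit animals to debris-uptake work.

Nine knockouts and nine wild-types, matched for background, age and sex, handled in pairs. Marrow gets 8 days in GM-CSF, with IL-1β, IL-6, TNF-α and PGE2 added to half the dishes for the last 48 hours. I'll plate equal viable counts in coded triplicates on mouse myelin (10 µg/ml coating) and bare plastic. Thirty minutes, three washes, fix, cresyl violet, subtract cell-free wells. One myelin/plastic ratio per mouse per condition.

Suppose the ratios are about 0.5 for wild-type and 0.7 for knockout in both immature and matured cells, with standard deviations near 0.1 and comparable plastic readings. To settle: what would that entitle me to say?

If I follow one of these cells, it spends eight days in GM-CSF, perhaps meets the maturation cocktail, and is then harvested, counted and dropped onto a surface. It takes several minutes to settle and has the rest of the half hour to grip before the washes. Waiting in a tube could change its stickiness, but its paired counterpart waits too, and its sister cells on plastic share that history. Thirty minutes leaves little time for division, death or a change of maturation state, so I am measuring attachment in essentially the cells I harvested.

My more serious question is whether eight days without the receptors has made it a different cell. GM-CSF cultures contain both dendritic and macrophage-like cells, and the knockout could shift that mixture. But if two subsets had ratios as far apart as 0.4 and 0.9, I would need a shift of roughly 40 percentage points to move the average from 0.5 to 0.7. I have little reason to expect that from losing Nogo receptors, and I would expect it to disturb adhesion to plastic too. A maturation difference fits poorly as well, since deliberately maturing the cells moves neither genotype's ratio. Staining spare cells for CD11c, MHC II and CD86 would document this, but I think it an unlikely explanation.

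I would be entitled to say that cultured dendritic cells from the double knockouts adhere better to myelin than wild-type cells, whether immature or matured. The difference of 0.2 is about two standard deviations, with a rough 95% interval of 0.1 to 0.3. Myelin reduces adhesion by about 30% instead of 50%, which supports the receptors contributing to that inhibition without accounting for all of it. I couldn't say which receptor matters or whether engulfment changes, but I would have reasonable grounds to proceed to the debris-uptake work.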